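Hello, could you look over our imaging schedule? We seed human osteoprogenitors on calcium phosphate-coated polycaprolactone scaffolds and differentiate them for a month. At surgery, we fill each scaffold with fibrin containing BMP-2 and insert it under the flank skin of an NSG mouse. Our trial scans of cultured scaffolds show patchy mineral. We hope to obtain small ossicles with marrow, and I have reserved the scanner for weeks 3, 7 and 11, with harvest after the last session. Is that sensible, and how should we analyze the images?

Yes, keep those bookings. The main thing I check with this kind of schedule is whether the implant receives an osteoinductive signal. Without one, these scaffolds may not mineralize in the animal, and precultured hydrogels can lose their mineral after about five weeks, which forces an early endpoint. Your fibrin contains BMP-2, so that concern does not apply. Bone and marrow take time to develop, and week 11 is a reasonable time to look for them.

Here is how I would proceed.

1. Scan every scaffold before implantation. This records the contribution of the coating and the cultured mineral, so that you do not count either as new bone.

2. Keep the BMP-2 dose, fibrin volume and implant position consistent, because differences in them can alter how much bone forms.

3. Image at weeks 3, 7 and 11 with identical voltage, voxel size and reconstruction settings. Include a hydroxyapatite phantom to convert attenuation into mineral density.

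4. Outline each implant, excluding the nearby skeleton, and apply one fixed threshold throughout. Multiply mineralized volume by mean mineral density to obtain mineral content, then subtract that scaffold's baseline to obtain net gain.

5. Plot each implant over time. If a mouse carries several, account for that grouping in the statistics, since they are not independent animals.

6. Harvest after the final scan and image the explants at higher resolution to assess trabecular structure. Examine sections for bone matrix, embedded osteocytes and marrow, because CT alone cannot establish that you have a complete ossicle.

7. If you intend to describe the bone as human, stain for a human-specific marker. BMP-2 also recruits mouse cells, which may build a good share of the tissue.

Your design already supplies what a lasting implant needs, so there is no reason to bring the harvest forward.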